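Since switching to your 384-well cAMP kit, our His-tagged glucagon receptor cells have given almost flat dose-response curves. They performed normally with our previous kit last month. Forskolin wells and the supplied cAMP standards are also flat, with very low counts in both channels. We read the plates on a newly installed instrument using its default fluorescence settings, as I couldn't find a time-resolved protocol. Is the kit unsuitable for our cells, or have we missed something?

The reader settings are the likeliest cause. Flat standards point away from your cells, and default fluorescence settings are unsuitable for a time-resolved FRET assay.

1. Confirm that the instrument has TR-FRET capability and the correct optics.
2. Use the settings in the kit insert. Typical values are 320 to 340 nm excitation, 620 and 665 nm emission, a 50 to 100 µs delay and 200 to 400 µs integration.
3. Read fresh standards in a white plate, optimize the read height, and plot the 665/620 ratio, which should fall as cAMP rises in a competitive assay.

Your existing plates may still be readable if kept sealed. If counts remain low, try a validated reader and freshly prepared detection reagents, then send us the reader model, lot number and raw counts before using more cells.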